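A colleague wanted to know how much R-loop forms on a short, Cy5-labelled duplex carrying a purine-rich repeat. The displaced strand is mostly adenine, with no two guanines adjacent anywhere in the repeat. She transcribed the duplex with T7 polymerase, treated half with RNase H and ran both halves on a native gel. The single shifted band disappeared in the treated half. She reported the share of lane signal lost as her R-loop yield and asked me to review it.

Her calculation is appropriate. Counting digestible signal falls short when the displaced strand folds into a stable G-quadruplex, especially one with short loops, because such R-loops can partly survive mild RNase H treatment. Labs differ on that effect, so it needs checking with a digestion time course on templates that could fold. There, one would count verified R-loop bands in the undigested lane.

Her repeat has no guanine runs to build a quadruplex, and her band cleared completely. RNase H sensitivity is a reasonable criterion here, and she can report the yield as calculated.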